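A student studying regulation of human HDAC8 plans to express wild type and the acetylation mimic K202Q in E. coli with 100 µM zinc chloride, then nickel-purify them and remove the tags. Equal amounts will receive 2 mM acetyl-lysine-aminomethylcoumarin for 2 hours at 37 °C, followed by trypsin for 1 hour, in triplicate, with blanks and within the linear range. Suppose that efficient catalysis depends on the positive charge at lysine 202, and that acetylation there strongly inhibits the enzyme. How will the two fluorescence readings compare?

Let's trace where the light comes from. HDAC8 removes the acetyl group from the substrate, trypsin cleaves after the newly freed lysine, and aminomethylcoumarin is released. Within the linear range, our blank-subtracted fluorescence therefore tracks how much deacetylation each protein performed.

Now we should ask whether glutamine is a fair stand-in for acetyl-lysine. It is shorter and lacks the same bulk, so it could miss an inhibition that depended on the acetyl group physically obstructing something. But we have supposed that efficient catalysis needs the positive charge at 202, and glutamine removes that charge just as acetylation does. For the mutant to look normal, glutamine would have to replace the function of a charge it does not carry. The shape difference could alter the exact residual activity, but it is very unlikely to erase the loss.

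We might also wonder whether our wild type comes out of E. coli already acetylated, narrowing the gap. Bacteria do acetylate proteins, but occupancy at a given lysine is usually low, and we would need a large fraction modified to hide a strong effect. Both proteins receive the same zinc supplementation, purification and development, so those steps give us no particular reason to expect a reversal either.

So we expect wild type to give a clear signal and K202Q to give a much lower one, possibly close to the blank. The ratio estimates their relative activity at 2 mM substrate. It supports the importance of lysine 202, although an exact figure for inhibition by acetylation itself would require the truly acetylated protein.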